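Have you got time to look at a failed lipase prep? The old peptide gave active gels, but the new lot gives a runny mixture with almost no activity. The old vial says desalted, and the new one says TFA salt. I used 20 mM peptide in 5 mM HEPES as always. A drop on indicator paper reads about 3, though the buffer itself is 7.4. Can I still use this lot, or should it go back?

You can very likely use it. The TFA salt, often carrying some leftover free acid, has overwhelmed your 5 mM HEPES. At pH 3 the peptide's charge changes and many lipases are inactivated, which explains both symptoms.

Try this on a small portion:

- Dissolve the peptide without enzyme in about 80% of the final volume, allowing for 50 mM HEPES in the finished mixture.
- Bring it to pH 7.4 with small additions of 0.5 to 1 M NaOH, mixing well. Expect to need one or more equivalents, so stronger buffer alone may not be enough.
- Add fresh lipase as soon as the pH holds, since gelation may start quickly, and make up to volume.
- Check the net peptide content on the certificate. TFA adds weight, so your 20 mM may be too dilute to gel.

If it stays runny at the right pH and concentration, the trifluoroacetate or extra salt is probably affecting assembly. You can exchange it by freeze drying two or three times from 5 to 10 mM HCl, but you will still need to neutralize afterward. I would ask for a desalted replacement at that point, or straight away if that is what you ordered.

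Neutralizing the failed prep may make it gel, but don't count on the lipase recovering.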